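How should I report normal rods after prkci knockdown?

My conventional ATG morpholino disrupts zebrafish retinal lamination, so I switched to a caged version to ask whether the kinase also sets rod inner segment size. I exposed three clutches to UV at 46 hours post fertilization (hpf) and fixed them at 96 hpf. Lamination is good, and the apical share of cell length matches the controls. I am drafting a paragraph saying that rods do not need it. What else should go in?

Results like yours readily arise when translation stops but the cell still holds kinase made earlier. Release, target binding and protein decay can together take close to a day. Photoreceptors start differentiating around 52 hpf, so you allowed six hours, and even ten may produce little or nothing.

Hold the paragraph and repeat with UV at about 30 hpf, which is onset minus 22 hours. That sounds dangerously early for lamination, but the remaining kinase probably carries the retina through. Because the timing is known only roughly, bracket it with 24, 36 and 42 hpf, and take the latest exposure that changes rods convincingly without disturbing the layers. Believe a negative only if staining shows depletion at 52 hpf, and remember that a paralog may compensate.

Fix injected, unexposed siblings alongside. Report rod counts too, as earlier uncaging can cost half or more of them. To test the late requirement more directly, add a kinase inhibitor at 50 hpf, which acts without waiting for the protein to disappear.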